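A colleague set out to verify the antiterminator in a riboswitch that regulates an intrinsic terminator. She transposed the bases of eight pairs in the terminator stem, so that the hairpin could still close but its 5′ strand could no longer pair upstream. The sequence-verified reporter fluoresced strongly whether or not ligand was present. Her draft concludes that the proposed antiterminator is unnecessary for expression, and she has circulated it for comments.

The conclusion assumes that the altered hairpin still terminates, which she has not measured. Keeping the stem complementary, with its original GC content and U-tract, offers no guarantee. Even four transpositions at the loop end can let enough polymerase through to make a supposedly silent switch bright. The reason is unknown, and a folding calculation cannot clear her construct.

The most valuable addition is a reporter carrying her terminator with the aptamer removed, along with the upstream strand of the antiterminator. Spoiling the U-tract would not tell her where the brightness comes from. I recommend rebuilding the experiment around that deletion.

First, she should mark every terminator pair whose 5′ base also belongs to the antiterminator. From each end of this region, she should make a separate set with one transposition, then two, then three and upward. Jumping ahead risks missing the informative mutants, which may carry just two or three. Each one needs its own deletion reporter, as does the wild type.

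Next, she should assay the intact switches in both ligand conditions, with the deletions in the same run. Readthrough equals (F − B)/(C − B), taking F from the deletion reporter, B from cellular background and C from an equivalent reporter lacking any terminator. She should retain mutants whose departure from wild-type readthrough is small in light of replicate noise and the span between on and off. General limits are not established, and her hairpin may tolerate more changes or her antiterminator require more.

A sound terminator in a constantly dim switch supports the antiterminator model. A leaky terminator in a bright switch leaves the model unchallenged. A sound terminator in a bright switch points to unplanned folding with upstream sequence.

The revised claim should rely on the least altered mutants that stay off, with both sets checked for consistency. Should none qualify, she can alter the antiterminator's upstream strand wherever the aptamer allows it.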